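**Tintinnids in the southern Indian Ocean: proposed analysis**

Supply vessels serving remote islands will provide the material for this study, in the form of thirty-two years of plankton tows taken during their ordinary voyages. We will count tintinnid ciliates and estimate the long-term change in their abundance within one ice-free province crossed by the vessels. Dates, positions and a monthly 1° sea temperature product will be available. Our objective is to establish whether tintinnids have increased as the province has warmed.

Most analysts would first adjust the counts for latitude and month, then compare their trend with provincial warming. This assumes that the sampled water warmed like the province. In long merchant-ship records from the open North Atlantic, sampled temperatures can stay flat or fall while the province warms, despite those adjustments. Our survey lies outside that evidence, so we will assume neither agreement nor mismatch.

Before interpreting the counts, we will draw two datasets from the same temperature product: the cell-months matching our tows, and the full provincial grid over the same years. Both will be fitted with:

temperature = month effect + a × (latitude − mean latitude) + b × (year − start year) + Normal error

We will compare b and its 95% interval between the fits. The decision will rest on these year slopes, because a constant offset does not alter a trend and similar seasonal cycles do not guarantee similar warming.

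We will use the provincial warming rate only if the slopes agree. Otherwise, we will take the cautious course of reporting the tintinnid trend for the samples alone, alongside both slopes.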